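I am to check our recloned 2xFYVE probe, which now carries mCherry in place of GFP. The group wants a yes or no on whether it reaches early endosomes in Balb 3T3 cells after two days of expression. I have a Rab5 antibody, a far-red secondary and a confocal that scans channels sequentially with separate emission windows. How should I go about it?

Bleed-through could fake colocalisation, but sequential scanning with separate windows deals with that.

More interesting is that my label grips something the living cell uses, and so may change what I see. By sequestering PI3P, expressed 2xFYVE can imitate a Vps34 inhibitor and disperse the pericentriolar Rab11a compartment. Neither normal transferrin release nor dim expression excludes this. It misleads whenever the images are taken to represent undisturbed recycling.

My question, however, is only where the probe goes. Rab11a may well scatter, but a working probe still sits on Rab5-positive endosomes in such cells, so the answer cannot flip.

I'll transfect as usual, fix at two days, stain Rab5 and collect stacks. If mCherry outlines the Rab5-positive vesicles, I'll report yes.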